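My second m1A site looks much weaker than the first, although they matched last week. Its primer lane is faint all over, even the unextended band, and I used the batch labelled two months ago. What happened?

My best bet is that the second site's labelled primer has lost signal. Less methylation would reduce the stop band and increase readthrough, but it wouldn't make the unextended primer faint too.

If the label is phosphorus-32, two months is just over four half-lives, leaving about 5% of the starting activity, and radiolysis will have damaged some of the oligo. That fits especially well if the first primer is newer or you used a fresher batch last week. One week only costs about 30%, though, so if this same batch looked good then, suspect a pipetting error, a pellet lost during precipitation or poor loading. A fluorescent primer should last two months unless exposed to light or degraded.

To tell these apart, run equal molar amounts of both primer stocks directly on a denaturing gel. A weak second band points to the label, while a smear or ladder below it means degradation. If they match, the loss came during setup or recovery, so repeat with a coprecipitant and monitor the pellet and supernatant.

For the repeat, I'd label both primers on the same day. Use about 10 pmol each with fresh gamma-labelled ATP and T4 polynucleotide kinase for 30 to 60 minutes at 37 °C, remove free label on a G-25 column, and check that the counts are comparable. Include last week's RNA if you have any, and reorder the oligo if it still labels poorly.

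You may be able to rescue the current gel with a longer phosphor screen exposure. For each lane, subtract background and divide the m1A stop signal by the stop plus all readthrough products, leaving out the unextended primer. That fraction is independent of label strength, so if it matches last week's, there's no sign that the site has changed.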